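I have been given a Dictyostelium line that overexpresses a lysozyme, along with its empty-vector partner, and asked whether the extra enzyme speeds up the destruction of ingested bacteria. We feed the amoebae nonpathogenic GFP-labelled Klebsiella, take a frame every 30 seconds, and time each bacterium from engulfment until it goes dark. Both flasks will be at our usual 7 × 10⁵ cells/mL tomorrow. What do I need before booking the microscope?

I must slow the control first. Amoebae this sparse can finish off Klebsiella in 3–5 minutes, leaving extra lysozyme almost no time to save. I'll harvest the vector line alone at 0.7, 2, 3.5 and 5 × 10⁶/mL and adopt the lowest density where median fluorescence survival is 15–20 minutes and cells still crawl and feed normally. Then I'll grow both lines to that density, closely matched, because a denser control could fake a benefit. The slowdown may vary between strains, and my answer will apply only to dense cultures.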